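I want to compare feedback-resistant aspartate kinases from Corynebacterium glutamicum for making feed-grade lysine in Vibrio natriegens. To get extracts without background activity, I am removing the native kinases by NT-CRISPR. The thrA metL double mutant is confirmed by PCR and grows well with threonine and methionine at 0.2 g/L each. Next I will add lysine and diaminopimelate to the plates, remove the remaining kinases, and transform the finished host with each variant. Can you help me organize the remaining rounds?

Move the transformation ahead of the final knockout. Your double mutant grows because other kinases still feed diaminopimelate (DAP) synthesis. Losing the last one cuts off that cell wall precursor, and V. natriegens seems unable to make up the loss from the medium. Further supplements or a switch to allelic exchange are unlikely to help.

Start by listing all the native kinases, of which there are at least four. While one remains, introduce a curable helper that constitutively expresses a kinase known to work. Give it an origin and marker compatible with your editing plasmid, and exclude the guide target and deletion arms.

Then delete the last gene while selecting for both plasmids. Amplify every deleted locus with primers beyond the arms, and sequence the products. For each variant, bring in its compatible plasmid first and cure the helper afterwards. Confirm helper loss before assaying extracts. A variant too weak to support growth will prevent curing.

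Poor import is only the suspected explanation, and the evidence comes from a single background. Check yours by attempting the last edit with an empty vector on your supplemented plates. Success only with the helper implicates rescue rather than editing.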